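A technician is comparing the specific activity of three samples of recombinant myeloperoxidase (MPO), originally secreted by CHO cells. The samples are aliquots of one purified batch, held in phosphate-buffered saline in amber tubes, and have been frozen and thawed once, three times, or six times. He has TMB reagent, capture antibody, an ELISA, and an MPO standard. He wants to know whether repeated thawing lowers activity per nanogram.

Measure activity and antigen in the aliquots as they are, and compare the ratios in the ordinary way.

**1. Why is the ordinary comparison sound here?**

It becomes misleading when MPO samples accumulate in different cultures. Cells and light-exposed medium produce hydrogen peroxide, which permanently inactivates a different fraction in each line, while the ELISA goes on counting the inactive protein. Such comparisons need catalase during conditioning and collection. These aliquots, however, come from one purified batch. Any damage during production is shared equally, and since being divided they have met neither cells nor medium. Catalase has nothing to correct in this comparison.

**2. What steps should he follow?**

First, he should prepare replicate dilutions of each aliquot so that readings fall within the standard curves.

Second, he should measure activity. For a capture assay, he coats high-binding plates with 2 µg/mL polyclonal antibody, blocks, binds the samples, washes, and develops with TMB for 30–45 minutes. A direct TMB assay is also suitable for pure enzyme in this buffer.

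Third, he should run the ELISA in separate wells, because the activity reaction can destroy antigen.

Fourth, he should convert both signals to concentrations with the same MPO standard, covering roughly 4–250 ng/mL for captured activity and 0.5–30 ng/mL for the ELISA, and correct for dilution.

Finally, he should calculate relative specific activity (%) as 100 × active MPO / total MPO.

**3. How should he read the outcome?**

The aliquot thawed once is his reference. If the ratio falls with further cycles by more than the variation between replicates, he can attribute the decline to freezing and thawing. He should also inspect the concentrations themselves, since protein lost from solution can lower both readings without changing their ratio. Repeating the series with fresh aliquots will show whether the effect is reproducible.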